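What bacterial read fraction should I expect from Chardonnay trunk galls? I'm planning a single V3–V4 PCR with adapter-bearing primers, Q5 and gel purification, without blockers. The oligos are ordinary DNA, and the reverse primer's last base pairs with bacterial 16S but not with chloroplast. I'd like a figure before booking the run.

Best answer: That depends on whether your primer keeps its last base. Discrimination at the very end of a primer is fragile, because that is exactly where a proofreader looks for mistakes to delete. Q5 proofreads, so expect it to remove the mismatch and restore chloroplast amplification. You could be back at 80–90% chloroplast, with mitochondria taking most of what remains, and your run would be badly overbooked.

Results aren't uniform across labs. There is one unexplained exception in galls, but I wouldn't book on it.

Put a phosphorothioate bond between the last two bases, or switch to non-proofreading Taq. The single mismatch can then nearly eliminate chloroplast. Check by sequencing a few extracts with standard and modified primers. If suppression is confirmed, and only then, provisionally expect 30–90% bacteria, with the rest mainly mitochondrial, and book using the 30% figure.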